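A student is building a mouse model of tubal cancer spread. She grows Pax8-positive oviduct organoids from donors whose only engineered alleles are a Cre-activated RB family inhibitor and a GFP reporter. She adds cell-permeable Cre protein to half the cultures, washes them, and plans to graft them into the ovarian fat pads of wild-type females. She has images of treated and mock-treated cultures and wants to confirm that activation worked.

**What check would most people start with?** They would compare the GFP-positive fraction in treated and mock-treated cultures and confirm inhibitor expression.

**When is examining only the target insufficient?** It fails when Cre also acts somewhere the mutation is dangerous. Pax8rtTA;TetOCre mice recombine in thymic epithelium without doxycycline despite a clean oviduct, so RB family inactivation can cause fatal thymic enlargement. Validating those mice requires untreated thymus.

**Does she need that extra tissue?** No, because neither donors nor hosts carry a Cre transgene, and recombination happens in the dish. She should proceed with the standard comparison.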